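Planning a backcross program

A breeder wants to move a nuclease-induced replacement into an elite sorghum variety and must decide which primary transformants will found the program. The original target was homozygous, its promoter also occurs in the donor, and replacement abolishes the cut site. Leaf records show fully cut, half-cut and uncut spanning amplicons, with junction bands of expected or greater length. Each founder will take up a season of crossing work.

Backcrossing succeeds only if the founder transmits the replacement. Start with plants that have uncut amplicons and any junction, even an oversized one, provided the starting-line control cuts completely. Losing both sites probably marks strong, early cutting, and long junctions can accompany one-sided targeting. Apparent heterozygotes, half cut with correct junctions, often carry recombined donor elsewhere or changes outside the germline, so hold them in reserve. Evidence for this preference is limited. Self each candidate and confirm replacement among about twelve offspring before committing to crosses.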